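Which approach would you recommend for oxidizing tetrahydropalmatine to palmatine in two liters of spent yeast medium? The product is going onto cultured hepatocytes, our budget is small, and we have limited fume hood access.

I'd heat the clarified medium in air, which is cheap, needs no hood, and leaves no added oxidant to harm hepatocytes.

- Test 10 mL at about 98 °C, measuring palmatine by HPLC before heating and for up to three days. Allow roughly 36 hours and stop when palmatine levels off, since it keeps forming long after most tetrahydropalmatine has gone. Scale up in loosely covered flasks a quarter full, replacing evaporated water and rechecking the time and yield.
- Capture the palmatine on about 40 g of prewashed XAD-16, wash with water, and elute with ethanol.
- Purify on C18, since heated medium contains browning products that can affect cells. Process medium from a nonproducing strain as a control.

If palmatine levels off too low, extract first and use iodine in warm ethanol during one hood session, then quench and exchange to the chloride. If it needn't come from your yeast, buying palmatine chloride is probably cheapest.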